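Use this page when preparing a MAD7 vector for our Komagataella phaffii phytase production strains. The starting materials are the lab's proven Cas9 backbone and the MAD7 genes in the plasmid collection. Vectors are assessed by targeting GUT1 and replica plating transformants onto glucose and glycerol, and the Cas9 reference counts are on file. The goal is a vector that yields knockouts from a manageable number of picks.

1. Replace the backbone's SV40 nuclear localization signal with one C-terminal copy of the host's Set7 signal, on human-codon MAD7. This is the critical step, because leaving SV40 can forfeit about nine-tenths of your knockouts.
2. Build both signal versions of several coding sequences, since each choice affects the other. Do not rely on host codon optimization, which can leave few transformants and no editing.
3. Express guides from the developer's E. coli scaffold with flanking ribozymes. Choose at least two 21-nucleotide spacers beside motifs starting with three thymines, because some guides fail and cytosine-initial motifs rarely work.
4. Score 40–70 random colonies per construct for poor glycerol growth, using matched guides. Note the yield, as a drop may indicate toxicity.
5. Verify the leader at additional loci, because the signal ranking has little independent support.
6. At disruption frequency p, pick ln(0.05)/ln(1−p) colonies for a 95% chance of a hit.
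7. Sequence before banking a strain, since roughly a third of edits may be in frame.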